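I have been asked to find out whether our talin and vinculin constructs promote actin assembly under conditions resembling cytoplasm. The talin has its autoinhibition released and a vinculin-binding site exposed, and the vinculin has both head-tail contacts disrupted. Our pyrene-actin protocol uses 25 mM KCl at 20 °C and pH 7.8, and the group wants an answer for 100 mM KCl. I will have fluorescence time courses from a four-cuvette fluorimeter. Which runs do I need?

Topping up the KCl in our protocol won't answer this. At 20 °C and pH 7.8, nucleation by the activated pair is gone by 75 mM, yet the pair strongly stimulates polymerization in 100 mM at 37 °C and pH 7.0. I could write off working proteins. Nobody knows whether the warmth, the lower pH or both are needed, so I will change both along with the salt.

First, I will make 5 mM Tris at pH 7.0, 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT for use at 37 °C. I must adjust the pH warm, since Tris drops in pH on heating.

Second, I will run the same protein batches under our existing protocol to show that they are active.

Third, in each condition my four cuvettes will hold actin alone, actin with talin, actin with vinculin and actin with both. I will compare maximum rates within each set. Actin by itself is faster in the cell-like condition, so borrowing the cool baseline would exaggerate the effect.

If neither set shows stimulation, I will check the preparations and their activation before interpreting anything. If the warm set does, I can say that polymerization is stimulated. To say nucleation I need TIRF filament counts, because elongation or fragmentation could also raise a bulk signal. Barbed-end capping persists at 100 mM KCl, so it gets a separate measurement. Before claiming relevance to cells, I will repeat with profilin, expecting it to remove most of the stimulation but not all.

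I will book the fluorimeter for both temperatures. If the warm set is positive, that becomes our working condition. If only the control is positive, I will report that I detected activity only in low salt.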